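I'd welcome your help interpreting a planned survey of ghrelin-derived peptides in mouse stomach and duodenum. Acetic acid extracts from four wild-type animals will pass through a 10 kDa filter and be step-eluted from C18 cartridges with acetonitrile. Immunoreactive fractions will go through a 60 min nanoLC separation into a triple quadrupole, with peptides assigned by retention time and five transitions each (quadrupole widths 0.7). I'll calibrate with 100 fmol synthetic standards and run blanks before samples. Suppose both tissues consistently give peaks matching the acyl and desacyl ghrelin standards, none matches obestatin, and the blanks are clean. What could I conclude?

For an unrelated peptide to pass as ghrelin, it would have to share the precursor mass, all five fragments and the retention time in a 60 minute separation. That is very unlikely even in a tissue extract, and it would have to happen for both ghrelin forms. Clean blanks also argue against carryover from your standards. A shared precursor need not yield a stable pool of free obestatin, so its missing peak is no contradiction. You could conclude that stomach and duodenum both contain acyl and desacyl ghrelin, while obestatin is undetectable in the fractions analysed, at the recovery and sensitivity of your method.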